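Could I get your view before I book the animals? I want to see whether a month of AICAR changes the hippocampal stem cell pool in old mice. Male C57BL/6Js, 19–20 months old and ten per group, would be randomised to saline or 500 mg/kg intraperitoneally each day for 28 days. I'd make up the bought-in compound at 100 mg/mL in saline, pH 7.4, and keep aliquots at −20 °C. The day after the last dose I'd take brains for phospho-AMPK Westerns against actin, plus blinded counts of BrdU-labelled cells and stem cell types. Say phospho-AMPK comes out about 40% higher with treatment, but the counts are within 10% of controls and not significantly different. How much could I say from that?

With flat counts and a bought-in compound, my first thought is whether the lot was active, since a dud would also leave the cells unchanged. But a dud would give you no reason to see 40% more phospho-AMPK than in randomised saline controls. Provided that rise stands clear of the scatter between mice, it is your evidence that the injections did something in the brain. AICAR is also a reasonably stable nucleoside, and frozen aliquots should last the month, so I'd let that worry go.

That leaves an informative negative result, whose strength depends on its precision. If counts vary by roughly 25% between animals, ten per group gives a 95% confidence interval of roughly 20–25 percentage points either side of the observed difference. You could argue against a 50% expansion or a halving, though a 15% shift could escape you.

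So you could say that 28 days of AICAR raised brain phospho-AMPK in old males without detectably changing BrdU labelling or the hippocampal stem cell pool. Report the intervals alongside that, and go ahead and book the animals.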